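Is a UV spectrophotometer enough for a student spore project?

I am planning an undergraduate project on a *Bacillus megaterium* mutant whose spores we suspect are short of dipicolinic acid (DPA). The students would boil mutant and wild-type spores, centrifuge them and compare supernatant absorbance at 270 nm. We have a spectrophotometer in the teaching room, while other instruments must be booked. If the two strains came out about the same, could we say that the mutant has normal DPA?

**Best answer**

It may be enough, provided you add an unboiled tube for every spore preparation. In *Clostridium difficile*, mutants with almost no DPA can give high A270 before boiling, so their boiled readings falsely suggest DPA. Whether *B. megaterium* does this is not established, and that extra tube will tell you whether it matters for your spores.

For both strains, have the students prepare two equal aliquots of about 2 × 10^7 spores in 1 ml of buffer. One is boiled for an hour, and the other spends that hour at 37°C. They then pellet the spores, record both supernatant readings and subtract unboiled from boiled. Make them repeat the pair whenever they prepare fresh spores.

If the unboiled tubes read low and boiling produces similarly large rises in both strains, this artifact is not masking a shortage, and you can report comparable DPA release.

Otherwise, book a fluorimeter. Put 10 µl of each supernatant into 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. Read 15 minutes later, using 270 nm excitation and 545 nm emission, and judge the mutant by its terbium-dependent fluorescence against wild type.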